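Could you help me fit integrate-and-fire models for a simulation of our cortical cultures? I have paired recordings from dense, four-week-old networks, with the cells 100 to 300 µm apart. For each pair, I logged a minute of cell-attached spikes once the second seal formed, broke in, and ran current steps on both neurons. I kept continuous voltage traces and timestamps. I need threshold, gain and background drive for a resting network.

Check the timing before fitting, because these cells may not have been at rest. Pipette outflow and membrane indentation start a calcium wave through nearby neurons. A minute or two later, expect responders to have thresholds a couple of millivolts lower and to fire roughly a quarter more. Your simulation would inherit that excitability, even with bath solution in the pipette and steady input resistance.

1. Calculate each measurement's delay from the latest seal or approach, counting failed attempts.
2. Exclude anything under 5 minutes, and prefer data taken at 10 or later. This removes your cell-attached logs and probably your steps.
3. Do not apply a blanket correction, since only some neighbors respond.
4. Record replacements using minimal approach pressure. Leave 10 minutes after the final seal, log spontaneous spikes, and then run the steps.
5. Fit threshold and gain to those steps, and tune background drive to the new spontaneous rates.

Recovery times are only roughly known, and delaying the sealed cell's own log is a precaution. Confirm in pilot pairs that minute-by-minute rates have leveled off.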